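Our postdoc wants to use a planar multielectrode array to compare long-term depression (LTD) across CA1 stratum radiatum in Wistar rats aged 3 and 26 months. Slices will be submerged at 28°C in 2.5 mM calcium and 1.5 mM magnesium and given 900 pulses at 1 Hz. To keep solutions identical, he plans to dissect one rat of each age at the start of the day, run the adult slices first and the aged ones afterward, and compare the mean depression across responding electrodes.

Most people would improve this plan by alternating adult and aged slices and then averaging each group. That removes the order bias, but the average still mixes periods that give different answers.

In these slices, LTD is absent at 1–3 hours after slicing. Aged tissue reaches roughly half the adult amount or less at 3–5 hours, and it largely catches up by 5–7 hours, when both ages depress robustly. Running the adults first could make aged tissue look more plastic simply because it has waited longer. Alternating and pooling would hide the early deficit. Extra electrodes cannot help, since all the sites in a slice share the same time since dissection.

I would rewrite his schedule as follows.

1. Keep the planned bath and temperature, and start a separate clock at each rat's dissection.
2. Hold the slices long enough that no train begins before three hours. An ordinary recovery of an hour or two can leave nothing to measure.
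3. Assign slices of each age to both 3–5 hours and 5–7 hours. With only one array, stagger the dissections or give each rat its own day so that the slots fit.
4. Record when each train actually starts, and use that time to assign the window.
5. Balance start times between ages inside each window. This includes the later one, because LTD in Wistar slices may still be rising at 5–7 hours.
6. Average the chosen electrodes within each slice, express the depression relative to baseline, and keep track of which slices came from the same rat.
7. Compare the ages separately in each window and present both results with their times, since neither can be taken as the state of the living brain.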